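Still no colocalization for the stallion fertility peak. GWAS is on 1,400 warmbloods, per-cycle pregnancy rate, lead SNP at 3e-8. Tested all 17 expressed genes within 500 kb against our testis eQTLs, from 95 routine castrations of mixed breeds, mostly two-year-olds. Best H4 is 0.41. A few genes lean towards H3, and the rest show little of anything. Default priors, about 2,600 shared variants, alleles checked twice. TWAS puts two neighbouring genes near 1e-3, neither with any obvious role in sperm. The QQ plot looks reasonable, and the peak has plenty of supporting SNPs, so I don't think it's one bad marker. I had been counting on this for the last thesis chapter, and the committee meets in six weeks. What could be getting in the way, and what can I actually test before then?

My best bet is an underpowered eQTL panel. With 95 mixed-breed animals, LD will differ from your warmbloods, and uneven maturity at two adds large differences in cell composition. The variant could also act through splicing, protein sequence or the epididymis.

Check the full posteriors first. High H1 means no detectable eQTL, whereas H3 can reflect distinct variants, multiple signals or mismatched LD. Remap with ancestry PCs and germ cell marker scores or expression factors, widen to at least 1 Mb, and try coloc.susie with each cohort's own LD where eQTLs are strong. Then run LeafCutter and annotate variants linked to your lead in public warmblood genomes. If you're on chromosome 13, check FKBP6. Also plot fertility by lead genotype. If only one homozygous class suffers, additive coding dilutes the signal, so try recessive GWAS statistics in coloc.abf and, as an approximation, S-PrediXcan.

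Stop after four weeks. Those TWAS hits are only suggestive, but a credible set, ranked candidates and a power analysis make a defensible chapter.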